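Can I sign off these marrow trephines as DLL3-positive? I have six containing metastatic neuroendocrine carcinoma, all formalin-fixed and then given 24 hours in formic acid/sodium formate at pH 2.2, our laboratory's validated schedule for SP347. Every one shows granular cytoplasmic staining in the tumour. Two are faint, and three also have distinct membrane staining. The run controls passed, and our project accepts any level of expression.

Yes, report all six as positive and score them normally. The processing that should make you hesitate is prolonged strong acid, such as 24 to 48 hours in formic/hydrochloric acid at around pH 0.1. That can dim real expression and put false membrane staining on negative cells, so a specimen with membrane staining alone after such treatment is held as indeterminate.

Your trephines went through buffered formic acid on a schedule already validated for this antibody. That means negatives stay negative, low expressers remain detectable and the pattern is preserved under your conditions. What you see is also the typical appearance of genuine DLL3. Membrane staining alongside cytoplasmic granules is no reason to withhold a result, and the two faint cases meet your criterion.

Record the two compartments separately. For each H-score, add the percentage of weak cells, twice the percentage of moderate cells and three times the percentage of strong cells. Put the decalcifier and time on the report as usual, and release the results without requesting more tissue.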